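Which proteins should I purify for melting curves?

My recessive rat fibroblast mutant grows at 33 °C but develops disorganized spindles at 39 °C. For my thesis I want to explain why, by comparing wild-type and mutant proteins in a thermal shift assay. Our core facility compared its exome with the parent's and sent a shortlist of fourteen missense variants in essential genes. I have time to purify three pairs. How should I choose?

Your shortlist contains only missense variants in essential genes, so someone has already assumed that heat breaks the protein. The cells could instead be missing a protein that they need only at 39 °C. Then there might be nothing to melt, and a destabilized passenger could give you a convincing but false explanation.

Ask the core for every homozygous or hemizygous protein-altering change unique to the mutant, including nonsense, frameshift and canonical splice calls. Have them remove the essentiality cutoff, since growth without a gene at 37 °C does not guarantee growth two degrees higher.

Rank that list by links to spindles, centrosomes and related mitotic functions. Try cDNA rescue with the strongest matches, including both possible nulls and conserved missense candidates, and use mutant cDNAs as controls.

For the rescuing gene, look for protein at 33 °C and make a parental knockout at that temperature. Test it at 33, 37 and 39 °C. Rescuable heat sensitivity means your thesis concerns a temperature-dependent requirement. Nobody knows how common that is. Purify protein if a validated missense allele still points to heat lability.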